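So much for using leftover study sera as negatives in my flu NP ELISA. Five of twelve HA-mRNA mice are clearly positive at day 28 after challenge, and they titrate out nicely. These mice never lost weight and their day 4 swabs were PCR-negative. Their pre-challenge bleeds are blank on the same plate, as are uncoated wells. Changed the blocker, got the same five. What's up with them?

Those five most likely had a mild breakthrough infection. Your vaccine contains no NP, so titratable antibody appearing only after challenge points to the virus. HA immunity can prevent weight loss while allowing enough replication to prime an NP response, and a day 4 swab can miss infection that cleared early or stayed in the lung. Your controls argue well against background, so you can stop changing blockers.

The main alternative is a response to NP in the inoculum itself, which is more plausible after a large dose. A mix-up with challenged control sera is less likely, and fresh aliquots should settle it unless the original tubes were mislabelled.

The quickest check is to run paired sera from all twelve against NS1, with challenged controls as positives. NS1 is abundant in infected cells and scarce in virions, so seroconversion supports replication, although responses can be weak and a negative won't exclude it. Also compare pre-challenge HAI or neutralisation titres, since lower values in these five would fit breakthrough. If the distinction matters for the next study, sample on days 1 to 3, take lungs from a satellite group, and give some vaccinated mice a matched dose of inactivated virus.

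For ELISA negatives, use naive or pre-challenge sera. Leave out all the post-challenge samples, including the seven blanks, because picking negatives by their result biases the cutoff. And tell whoever ran the study: the mice were protected from disease, but five NP seroconversions undercut any claim of sterilising immunity.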